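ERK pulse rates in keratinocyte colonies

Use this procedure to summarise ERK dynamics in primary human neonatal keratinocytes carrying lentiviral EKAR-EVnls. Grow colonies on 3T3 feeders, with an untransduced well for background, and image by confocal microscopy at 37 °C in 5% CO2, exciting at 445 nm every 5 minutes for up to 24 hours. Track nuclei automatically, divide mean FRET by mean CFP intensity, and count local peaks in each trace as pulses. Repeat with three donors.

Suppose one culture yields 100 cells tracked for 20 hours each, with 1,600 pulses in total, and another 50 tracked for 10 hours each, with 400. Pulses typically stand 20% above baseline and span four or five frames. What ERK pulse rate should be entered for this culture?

EKAR-EVnls changes conformation when ERK phosphorylates it, raising FRET emission relative to CFP, and relaxes when phosphatases remove the phosphate. A burst of ERK activity therefore appears as a rise and fall in the nuclear ratio. Pulse rate is the number of these events divided by the total time for which cells were observed.

Counting local peaks could in principle pick up noise, movement or focus drift. However, movement and focus changes affect both channels similarly and largely cancel in the ratio. Detector noise, averaged over a nucleus, typically gives fluctuations of a few percent at most, which are uncorrelated between frames. These peaks stand 20% above baseline and last about 20–25 minutes, which is the size and duration expected of real ERK pulses, so the counts can be used as they are.

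The first culture provides 100 × 20 = 2,000 cell-hours, giving 1,600 ÷ 2,000 = 0.8 pulses per cell per hour. The second provides 50 × 10 = 500 cell-hours, giving 400 ÷ 500 = 0.8. The difference in raw totals reflects only the number of cells and the length of tracking.

Enter **0.8 pulses per cell per hour** for each culture, equivalent to one pulse every 75 minutes on average. Record the cell number and tracking time alongside it, and use the three donors as the biological replicates when summarising.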